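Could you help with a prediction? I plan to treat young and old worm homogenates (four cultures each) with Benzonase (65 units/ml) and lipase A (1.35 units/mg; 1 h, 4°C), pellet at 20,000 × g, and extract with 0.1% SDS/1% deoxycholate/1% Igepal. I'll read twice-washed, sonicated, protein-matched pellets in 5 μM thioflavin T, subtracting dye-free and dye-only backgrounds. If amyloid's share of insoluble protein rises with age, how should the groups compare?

With protein matched, thioflavin T reports dye binding per unit of insoluble protein. A larger pellet in old worms will not itself raise the reading, but a larger amyloid share should, provided that other binders are minor and the dye is not exhausted.

Nucleic acids and lipids can both enhance this dye's fluorescence, and neither blank removes that contribution. At 37°C, 65 units/ml of Benzonase can nominally digest about 2 mg/ml of DNA in half an hour. Allowing a roughly tenfold slowdown in the cold gives a few hundred micrograms per millilitre in an hour, comparable to the nucleic acid in a homogenate containing a few milligrams of protein per millilitre. Digestion may be incomplete, but fragments need only become small enough to stay in the supernatant, and the detergents also disperse ribosomes and membranes. Cold lipase probably contributes little, but about 20 mg/ml of detergent should handle the roughly 1 mg/ml or less of pelleted lipid. To mislead, the residue would have to survive all this, rival the amyloid signal and differ with age, which is unlikely.

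Detergent carryover could also brighten the dye. However, two detergent-free washes, each leaving roughly 5% of the liquid, reduce 2% detergent to about 0.005% before final resuspension, and do so equally in both groups.

Dye depletion could compress the difference. At an illustrative 50 μg/ml, protein is about 1 μM in 50 kDa chains. Even with 20% amyloid and one site per chain, there would be only 0.2 μM of sites against 5 μM dye, so the signal should remain approximately proportional to amyloid content.

The old-worm pellets should therefore give higher background-corrected fluorescence than the young-worm pellets. The fold increase need not equal that in amyloid share, because fibrils differ in brightness and other insoluble material, such as cuticle, adds some baseline signal.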